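**Signal in digested gels**

Splicing pulldowns are meant to reveal which proteins have assembled on an RNA. Adding the detergent Empigen supposedly leaves only direct or crosslinked contacts. However, the exon junction complex is latched around its RNA, so even an indirectly bound subunit still brings the RNA down.

Collagen IV also outlasts expectations. After collagenase dissolves the thin sheets beneath tissues, it remains a major signal in mass spectrometry, probably owing to end domains that the enzyme cannot cut.

In each, a protected part keeps reporting after the rest is disrupted.

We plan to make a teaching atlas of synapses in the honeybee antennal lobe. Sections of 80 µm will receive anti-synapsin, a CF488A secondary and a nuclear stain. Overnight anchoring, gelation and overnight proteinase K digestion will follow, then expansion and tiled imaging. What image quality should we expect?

This plan treats disruption as the end of all recognisable material. Our protease stands in for the detergent or collagenase, and anchored fragments for the protected parts, although ours need fresh antibody to show up. Without it, expect images that may be too dim for fine detail, since processing removes dye and swelling dilutes the rest.

Restaining digested honeybee sections can give a substantial gain, perhaps because epitopes or pieces of primary persist. Allow at least four extra days.

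1. Wash the digested gel in PBS.
2. Repeat anti-synapsin at 1:50 in PBS with 0.2% Triton X-100 and 2% goat serum for two days at 4 °C.
3. Wash, then repeat the secondary at 1:250 in PBS with 1% goat serum for two days at 4 °C.
4. Wash, and expand through six 15-minute water changes.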